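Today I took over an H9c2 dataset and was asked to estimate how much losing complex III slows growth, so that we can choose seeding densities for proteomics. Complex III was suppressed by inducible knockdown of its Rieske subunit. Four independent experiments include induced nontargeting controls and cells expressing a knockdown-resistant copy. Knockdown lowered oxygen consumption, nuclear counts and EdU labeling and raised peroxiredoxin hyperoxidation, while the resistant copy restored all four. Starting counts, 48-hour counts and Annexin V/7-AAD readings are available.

Slow H9c2 growth with hyperoxidized peroxiredoxins would make me pause if it came from a high dose of antimycin A. That reagent is a fermentation mixture, and one lot can arrest cells that other lots leave dividing, even though the oxidative marker looks the same. Here, however, the perturbation is genetic. No antimycin vial lies behind the growth effect, so there are no lots to compare. The resistant copy already addresses the ordinary worry about off-target knockdown. I can analyze the data as they stand.

First, I will check the images for sound nuclear segmentation and make sure the controls had not become confluent. Then I will calculate doublings as log2(final count/initial count), using each condition's own starting count, and average technical wells within each experiment.

Next, I will subtract the matched nontargeting value from the knockdown and rescue values. I will plot the four paired differences for each and give their mean and confidence interval, treating the independent experiment as the unit of replication.

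I will put the EdU and Annexin V/7-AAD results beside those estimates. Reduced labeling with little death would support slower division. If death is appreciable, I will describe the counts as net growth reflecting both processes. The oxygen measurements will show how much respiration remained, since my estimate applies to that degree of suppression in this medium.

Finally, I will calculate the number to seed for each condition as the desired harvest count divided by 2 raised to its expected doublings, allowing for plating efficiency. The knockdown cultures will need more cells or more dishes to supply the same material. I will keep the induction schedule unchanged, confirm that the fastest cultures will stay below confluence, and send the seeding numbers on for the proteomics run.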